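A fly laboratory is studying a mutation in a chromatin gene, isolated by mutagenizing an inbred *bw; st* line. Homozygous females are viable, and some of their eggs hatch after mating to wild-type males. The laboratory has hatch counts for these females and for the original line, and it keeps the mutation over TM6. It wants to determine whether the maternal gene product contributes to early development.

The usual calculation subtracts mutant from parental hatching, which assumes equal background losses. Let b be the probability of background arrest and m the probability of later failure from the mutation. Ignoring other losses,

hatching = (1 − b)(1 − m).

A parent with large b can therefore match a partly outcrossed mutant with smaller b and substantial m. Balancer sisters can mask b and overstate m. In *bw; st*, b may approach one half, apparently through cycle 1 arrest. The evidence is thin, so measure both controls.

Timing separates the terms. For any cycle k beyond 1, P(k) = (1 − b)q(k), where q describes embryos escaping background arrest. Dividing by P(cycle > 1) cancels (1 − b).

Accordingly, fix embryos from all three genotypes at about 50 and 90 minutes, stain with DAPI, and assign cycles. Confirm where parental embryos stall. Fit ordinal regressions on genotype and time with and without that class, reporting the fractions excluded. The controls should converge, while a later maternal effect persists against both. An effect confined to cycle 1 cancels too, and requires outcrossing or rescue.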